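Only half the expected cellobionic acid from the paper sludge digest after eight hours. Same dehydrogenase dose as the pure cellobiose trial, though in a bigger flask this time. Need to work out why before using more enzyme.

My first suspect is oxygen transfer in the bigger flask, assuming I'm regenerating the acceptor with laccase. I'll check pH and remaining sugars, then run digest and pure cellobiose side by side at the original scale, with matched cellobiose concentrations.

1. If the small digest works, it's aeration. I'll fill to 10 to 20% and shake faster.
2. If the pH has shifted, sludge carbonate or product acid is probably responsible, so I'll readjust and buffer more strongly.
3. If cellobiose is gone and glucose or gluconic acid has appeared, it's β-glucosidase. I'll heat the digest first, at 95 °C for ten minutes.
4. If cellobiose lingers while longer acids form, it's competition. Longer chains may go first despite similar individual efficiencies, so I'll run longer, following each sugar and acid.
5. If only the digest stays slow overall at the right pH, I'll clarify and dilute it to relieve inhibition.

More enzyme only makes sense if residual activity has dropped or other sugars are competing.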